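A test that can be passed without doing the whole job will pass some failures. Existing and having the right shape are usually easier than working.

Consider bacteria edited in essential genes. Sequencing soon after recovery still finds some damaging variants, probably because spare enzyme capacity postpones their effects. These variants appear tolerated until further growth removes them, which happens faster for some genes than for others.

Protein designers meet a related problem. A small protein carrying a binding motif may fold into helices and withstand heat, yet bind poorly, possibly because the helices hold the motif in the wrong position. Variants must therefore be chosen by measured binding. The mechanisms differ, but in each field the easy test omits something essential.

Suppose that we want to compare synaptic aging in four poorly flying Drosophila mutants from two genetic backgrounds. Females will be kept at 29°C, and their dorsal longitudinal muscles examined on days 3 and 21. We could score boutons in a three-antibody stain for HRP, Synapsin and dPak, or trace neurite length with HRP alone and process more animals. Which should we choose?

An HRP-labelled branch resembles the lingering variant in being present, and the folded protein in looking right. Neither property guarantees synapses. Tracing would tend to miss decline, and extra animals would not remove that bias.

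Choose the triple stain. In such mutants, length often grows or stays level during deterioration, and its direction depends on background and perturbation. The fraction of boutons retaining Synapsin and dPak is much more consistent.

Image thirty 1 µm slices from the same region of fiber D. Identify boutons using only HRP, and calculate 100 × positive boutons / all boutons for each marker, with thresholds from young controls. Test each mutant against its own background for a genotype-by-age interaction. Because markers also stop short of function, measure flight at both ages.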